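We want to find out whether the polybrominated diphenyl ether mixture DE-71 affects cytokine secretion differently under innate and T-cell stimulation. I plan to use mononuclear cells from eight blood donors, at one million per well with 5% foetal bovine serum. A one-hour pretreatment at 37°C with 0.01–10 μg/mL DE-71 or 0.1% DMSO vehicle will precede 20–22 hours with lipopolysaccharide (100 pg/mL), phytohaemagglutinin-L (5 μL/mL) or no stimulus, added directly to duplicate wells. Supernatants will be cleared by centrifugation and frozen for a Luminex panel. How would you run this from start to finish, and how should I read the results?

Start by following the DE-71. It leaves the DMSO for serum proteins, cells and plastic, so the free concentration will be below what you add. That limits comparisons with human exposure, but the losses should be similar under both stimuli, and adding them without a wash keeps the compound present throughout.

Once it reaches the cells, could damage masquerade as altered secretion? Your top dose is roughly 18 μM, buffered by serum binding, so extensive killing within a day seems unlikely. Most of these cytokines are made on demand, leaving little to spill, although injury can release IL-1β. A sizeable fall would require substantial loss of producing cells, which you can check by staining the leftover cells, including adherent monocytes.

The cytokines then accumulate, with some consumed by cells, so you measure net release. Spinning and one thaw should lose little, but abundant analytes such as IL-6 may exceed the standard curve, so establish dilutions first.

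I would run it as planned. Isolate fresh cells, plate each donor's full set of conditions in equal volumes, and dose from 1,000-fold stocks kept in glass so every well receives 0.1% DMSO. After the hour, add LPS, PHA-L or medium in equal small volumes. Harvest at a consistent time within your window, spin cold, freeze aliquots at −80°C and check viability. Thaw once and keep each donor on one Luminex plate.

Compare each dose with that donor's vehicle under the same stimulus, then test the dose-by-stimulus interaction on log concentrations, with donor as a random effect. Expect LPS mainly to induce IL-1β, IL-6, TNF-α and IL-10, and PHA to add IFN-γ, IL-2 and other T-cell products. With viability preserved, differing dose trends for cytokines measurable under both stimuli indicate stimulus-dependent modulation, while changes in unstimulated wells indicate an effect of DE-71 alone. PHA responses involve monocytes too, so they won't by themselves identify T cells as the direct target.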